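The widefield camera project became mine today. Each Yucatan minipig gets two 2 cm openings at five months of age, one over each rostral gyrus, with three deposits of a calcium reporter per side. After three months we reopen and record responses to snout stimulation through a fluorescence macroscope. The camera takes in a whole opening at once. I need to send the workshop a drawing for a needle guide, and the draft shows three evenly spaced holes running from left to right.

Spacing deposits across the full width is standard, but it assumes that the same cortex will be exposed three months later. In pigs this young, the skull remodels and the brain tilts relative to it, leaving lateral cortex under bone while medial cortex stays visible. A wide camera field will not help me with a site beneath thick skull.

I will turn the row to run front to back and put it in the medial half of each opening. That means mirrored guides, with both rows toward the midline, clear of the sagittal sinus and its veins. If the snout area dictates the coordinates, I will shift each opening laterally instead.

I also need vessel photographs at injection. If a spot is missing later, we will follow its vessels to the lateral rim, extend the opening, resecure the protective disk, and check fluorescence before scoring it as negative.

The direction is known only qualitatively, and paired openings might heal differently. I will log site-to-rim distances on both sides at both surgeries before finalizing the guide.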